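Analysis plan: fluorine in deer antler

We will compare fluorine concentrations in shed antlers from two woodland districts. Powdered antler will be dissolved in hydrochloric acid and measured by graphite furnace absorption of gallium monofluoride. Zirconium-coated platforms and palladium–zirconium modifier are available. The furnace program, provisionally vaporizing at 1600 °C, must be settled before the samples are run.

Antler mineral is largely calcium phosphate, and both components interfere more at 1600 °C than at 1300 °C. In simple 0.1 mg/L fluoride solutions, the hotter setting turns a negligible effect of 200 mg/L calcium into a loss of roughly 20%, and it magnifies phosphate's positive bias. It brings no more signal in standards or feed extracts. We will therefore replace the provisional setting with about 1300 °C.

How far those biases extend to dissolved antler isn't established. We will compare replicate fluoride recoveries at both temperatures, each against an acid-matched standard run at that temperature. Calcium and phosphate will be added separately, at the levels in our diluted samples, since together their opposing errors could pass for good recovery.

Because cooler vaporization removes only some interference, solutions will be diluted toward 0.1 mg/L fluoride and quantified by standard addition. Spectra will be screened at 211.248 nm for overlapping phosphate structure, which that calibration cannot remove. Both districts will be measured with the same 1300 °C program.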